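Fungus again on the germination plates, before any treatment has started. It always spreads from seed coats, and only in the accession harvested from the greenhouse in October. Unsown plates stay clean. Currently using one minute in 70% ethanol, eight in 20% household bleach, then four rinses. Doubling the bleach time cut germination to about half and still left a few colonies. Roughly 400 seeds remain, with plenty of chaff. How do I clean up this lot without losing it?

The chaff is probably sheltering fungus from the bleach, so clean the seed before sterilising it again. Dry it over silica gel for a week, then sieve it or roll it across paper, discarding debris and shrivelled or discoloured seeds.

Test about 25 seeds per option:

- Start with your original eight minutes in fresh bleach, adding 0.05% Tween 20 and mixing continuously to wet the coats. Rinse five times.
- For resistant spores, soak the seeds in sterile water for a few hours before the same treatment, which can make the spores more vulnerable.
- If both fail, the fungus is probably inside the coat. Try 0.1 to 0.2% Plant Preservative Mixture in the medium, for rescue only, since it can affect growth.

Sow well apart on several plates without sucrose, check daily, and move clean seedlings to fresh plates as soon as any fungus appears.

Keep at least 200 seeds dry in reserve, and sow 20 to 30 directly in soil now, where the fungus may do little harm. Fresh seed from those plants is your surest fix, provided you water from below and harvest it promptly once dry.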